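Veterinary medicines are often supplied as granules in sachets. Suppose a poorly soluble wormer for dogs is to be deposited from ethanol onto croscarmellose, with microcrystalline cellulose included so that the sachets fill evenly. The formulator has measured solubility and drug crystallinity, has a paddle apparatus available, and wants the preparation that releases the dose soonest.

The customary process wets and dries all the solids together, but this can shift release in either direction relative to a dry blend. Neither good solubility nor low crystallinity rules out a slowdown. Begin instead by depositing the drug on croscarmellose only, and mix in the cellulose once the granules are dry. Measure early dissolution alongside two controls: a dry blend, and an identical formula dried with its cellulose and sieved to the same size. Support for this order is narrow and laboratories disagree, so confirm the ranking for each drug.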